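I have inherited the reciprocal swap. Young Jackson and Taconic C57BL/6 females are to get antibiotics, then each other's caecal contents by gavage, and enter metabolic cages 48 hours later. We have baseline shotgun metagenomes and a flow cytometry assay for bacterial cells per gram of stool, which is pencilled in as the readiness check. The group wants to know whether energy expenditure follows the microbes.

What will these mice carry at 48 hours? Probably only part of the donor community, since gavage takes about a week, whether the material is caecal or faecal. The cytometer cannot tell me whose cells it counts, and survivors can restore the numbers unaided.

So I need composition. I will pick taxa that distinguish the untreated colonies in our metagenomes, then track donor gains and native losses beside untreated and antibiotics-only controls.

For Jackson recipients, I can save time. After seven days of antibiotics and one of plain water, I will house each with an untreated, age-matched Taconic female and expect donor-like stool in about a day. I will sample on days one and three, then weekly. Metabolic cages mean separation, though, and stability after less than two weeks together is unknown. I must wait or check it.

The reverse arm could fail outright despite antibiotics, and I have no grounds to think co-housing prevents that. Each direction gets a four-week pilot, or I might mistake a failed transfer for a host effect.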